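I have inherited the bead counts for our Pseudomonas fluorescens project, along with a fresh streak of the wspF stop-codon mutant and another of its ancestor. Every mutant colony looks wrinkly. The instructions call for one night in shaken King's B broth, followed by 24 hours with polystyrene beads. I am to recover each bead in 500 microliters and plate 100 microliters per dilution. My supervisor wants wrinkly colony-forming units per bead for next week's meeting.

My instinct is that hardly any smooth cells could appear in two days, and that those few would fail to stick. Neither assumption is safe. Overproducing matrix is costly, so suppressors could spread during the very first night, and a bead can carry both types. I should be ready for a smooth minority as large as two in five. That is only a loosely supported planning figure, so I need my own measurement.

That means two sets of plates for each culture, one from the inoculum and one from the bead. I will start four cultures from different colonies, break up clumps before sampling, and plate the ancestor alongside to remind me what smooth looks like at that age.

I will keep two tallies per plate. With my volumes, each bead tally times the dilution factor times five gives units per bead. My slide will show wrinkly and total counts, plus smooth over total at both time points.

Would a shorter preculture help? It might, but I have not tested that, and I would still need to score both types.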